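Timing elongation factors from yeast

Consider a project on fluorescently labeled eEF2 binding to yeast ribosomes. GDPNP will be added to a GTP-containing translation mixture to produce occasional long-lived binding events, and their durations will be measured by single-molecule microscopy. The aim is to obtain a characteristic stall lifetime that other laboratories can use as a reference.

A lifetime from one mixture may not transfer. With EF-G on E. coli ribosomes, a higher GDPNP:GTP ratio can lengthen stalls severalfold, probably through nucleotide exchange on the bound factor. For eEF2, this is a possibility to check. Measure at 1:2 and 3:1 with constant total nucleotide and illumination, collecting plenty of stalls. Fix normal release from a GTP-only control, then compare shared and separate stall lifetimes. Always state both concentrations. Offer one reference value for that range only if it fits well and is far shorter than the bleaching lifetime. Otherwise, list each mixture separately.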